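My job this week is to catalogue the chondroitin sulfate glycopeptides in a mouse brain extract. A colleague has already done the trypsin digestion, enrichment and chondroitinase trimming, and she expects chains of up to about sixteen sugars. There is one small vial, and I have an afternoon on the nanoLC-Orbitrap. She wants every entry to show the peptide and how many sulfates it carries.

I need positive ions for good peptide fragments. Do I also need negative ions to keep the sulfates? Probably not, because the place where they are extensively lost is the HCD cell, after the precursor has been weighed. Gentle spraying appears to preserve most of them. Switching polarity would cost me scans of faint precursors.

So I will run positive only, near 1.8 kV, with MS1 at 120,000 resolution and HCD at 30% and 40%. Three b/y ions, the bare peptide or linker ladder, and m/z 362.11 will establish an identification.

For the count, I will strip the peptide, adducts and other modifications from the neutral monoisotopic precursor mass. Subtracting 993.2809 for the hexasaccharide and 379.1115 per further disaccharide should leave a whole multiple of 79.9568, within 10 ppm of the precursor mass. That multiple is my total, less one if peptide + 212.0086 Da shows phosphoxylose.

This has only been established on one setup, so I will look for lighter glycoforms that exactly co-elute with heavier ones. If they are prominent, I will soften the source and call those counts minimums.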